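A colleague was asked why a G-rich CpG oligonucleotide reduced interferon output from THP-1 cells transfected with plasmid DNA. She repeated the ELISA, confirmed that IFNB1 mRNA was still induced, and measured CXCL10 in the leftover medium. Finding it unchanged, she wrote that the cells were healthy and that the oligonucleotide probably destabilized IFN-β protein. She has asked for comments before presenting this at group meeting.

Her conclusion is premature, because stressed monocytes can keep translating CXCL10 while interferon and most other synthesis collapse. She should measure viability and compare polysomes against a control with terminal guanines swapped for thymines.

This requires 100 µg/ml cycloheximide at eight hours, followed by a 10–50% sucrose gradient of cytosolic lysate read at 254 nm. Four fractions, equally spiked with foreign RNA before extraction, then undergo RT-qPCR. Each transcript's share is 2^(Ct_spike − Ct_target) over its gradient total. Fewer polysomes, lighter IFNB1 and heavier CXCL10 would indicate shutdown with escape.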